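Dear student,

A quick look at a brightly dyed preparation of virus-like particles would persuade you that the particles are well labeled. Yet when dye is coupled to surface amines, a minority of cell vesicles purified alongside them can carry nearly all of it.

Similarly, a protein assay on isolated fat cells counts albumin that lingers from the isolation buffer despite washing, so the cells seem to supply more protein than they do. In both cases, one contributor gets credit for the whole.

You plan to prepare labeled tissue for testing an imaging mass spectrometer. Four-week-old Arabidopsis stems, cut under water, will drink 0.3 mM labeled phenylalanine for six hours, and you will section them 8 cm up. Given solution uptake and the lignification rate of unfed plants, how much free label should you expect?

Subtracting one from the other leaves another shared total. Your upper-stem pool corresponds to the particles or the cellular protein, and label used elsewhere to the vesicles or albumin. The estimate could be a hundredfold high, making a good instrument seem insensitive.

Expect only about 4 nmol/g fresh weight, with nearly twenty times as much in the bottom 2 cm, even though endogenous phenylalanine is evenly spread. That lignifying base is probably a strong sink, and feeding seems to increase its appetite, so unfed rates subtract too little. Extract rinsed 2 cm lengths from a few pilot stems, and take your strongly labeled test sections from the lowest.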